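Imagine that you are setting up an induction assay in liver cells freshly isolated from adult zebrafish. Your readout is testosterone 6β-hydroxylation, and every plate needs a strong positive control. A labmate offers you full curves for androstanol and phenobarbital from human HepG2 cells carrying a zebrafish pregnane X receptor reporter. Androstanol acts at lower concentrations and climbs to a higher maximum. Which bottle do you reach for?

A quick vote for androstanol gets you the control with about half the maximal activity. In the hepatocytes, phenobarbital drives more 6β-hydroxylation, despite its lower ceiling in the reporter.

Remember that a concentration curve tells you two things: how much compound you need, and how large the effect becomes. For these two inducers, you can borrow the first from the reporter. The second you have to measure in the liver cells.

Now, you could move to the right cells and still choose badly, by testing everything up to a customary 100 μM. Phenobarbital has barely started there. It takes about 0.9 mM to get halfway, so you must go to about 3 mM. Androstanol needs much less, and a series centered around 20 μM and ending around 200 μM will cover it.

So seed 500,000 cells per well on Matrigel in 24-well plates, and hold them at 26°C. Apply both series for 48 hours, with controls for vehicle and viability. Then assay hydroxylation, compare the tops of the curves, and make the higher one your positive control.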